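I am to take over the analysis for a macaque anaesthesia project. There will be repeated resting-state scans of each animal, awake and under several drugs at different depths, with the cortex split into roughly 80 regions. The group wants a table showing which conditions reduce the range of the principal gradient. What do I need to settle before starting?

Ordinarily I would fill the table from BrainSpace's MATLAB defaults, but some of my "no effect" entries would then reflect the settings. In data like these, normalized angle at 10% density picks up ketamine and deep propofol. Keeping 50% or 90% of connections brings in light propofol and deep sevoflurane. Cosine brings in those two plus light sevoflurane. An alpha sweep changes none of the verdicts, so I can leave it at 0.5.

My table therefore needs four columns: the defaults, cosine at 10%, and normalized angle at each higher density.

Can I call the column with the most detections the most sensitive? That is the likely reading, but noise could be tipping borderline contrasts. I need each state difference divided by its within-animal scan-to-scan standard deviation, along with a look at motion and graph connectedness. If one alternative keeps giving bigger effects of the same sign in still, well-connected scans, I'll prespecify it for our next dataset. Otherwise I'll describe disagreements as pipeline-dependent.

Today I'll register the defaults as primary and commit to publishing all four columns.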